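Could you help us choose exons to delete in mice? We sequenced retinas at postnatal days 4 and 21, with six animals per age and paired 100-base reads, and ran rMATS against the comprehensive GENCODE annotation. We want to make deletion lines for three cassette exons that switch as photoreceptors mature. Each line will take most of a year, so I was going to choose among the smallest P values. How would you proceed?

First establish that your retinas make both forms of each candidate. rMATS derives events from the annotation, and yours includes isoforms from many other tissues. These can substantially expand the significant list with both genuine switches and structures that retina never makes. Even a tiny P value shows only that counts changed.

1. Restrict a copy of the annotation to isoforms supported at either age. Prune gently, or you will lose real events.
2. Rerun the same alignments and match events by coordinates, allowing the paths to swap labels. Flag calls found only with full GENCODE.
3. Most importantly, check each whole path against retinal long reads or independent retinal evidence. Failing that, pool both ages and require split reads on the upstream inclusion, downstream inclusion and skipping junctions separately. A summed inclusion count can conceal an empty junction.
4. Calculate the unsupported share of significant calls for each run at several minimum read counts.

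Rank all supported exons, including flagged ones, and confirm your three by RT-PCR before ordering any mice.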